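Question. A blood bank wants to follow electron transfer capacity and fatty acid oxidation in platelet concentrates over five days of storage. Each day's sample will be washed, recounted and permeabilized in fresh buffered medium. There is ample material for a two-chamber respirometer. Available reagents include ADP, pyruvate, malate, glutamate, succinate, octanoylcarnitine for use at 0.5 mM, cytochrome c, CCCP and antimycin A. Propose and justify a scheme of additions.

Model answer. Acidification of the storage plasma might be expected to disturb the assay's pH, but washing into fresh buffer deals with that.

The harder issue is that two capacities are wanted from one sample, which invites piling all the inputs into one vessel and calling the final rate maximal. Such a design assumes that an extra input can at worst do nothing. If one inhibits, the supposed ceiling is too low, and a smooth plateau gives no warning.

Here the doubtful input is octanoylcarnitine. At 0.5 mM it can lower uncoupled flux in platelets on NADH-linked substrates. Neither the mechanism nor the size of the loss is established, so it cannot be assumed to cancel between days. The bank could understate capacity and misjudge its decline.

I would therefore measure electron transfer capacity without octanoylcarnitine. The first chamber receives ADP, pyruvate, malate, glutamate and succinate, then CCCP in steps to the highest flux, and finally antimycin A to give the residual consumption for subtraction.

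The second chamber measures fatty acid oxidation while coupled. It receives ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c, and the result is the last flux minus the low-malate flux. The remaining substrates and CCCP may follow, but that uncoupled rate should be called maximal only if it matches the first chamber's.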